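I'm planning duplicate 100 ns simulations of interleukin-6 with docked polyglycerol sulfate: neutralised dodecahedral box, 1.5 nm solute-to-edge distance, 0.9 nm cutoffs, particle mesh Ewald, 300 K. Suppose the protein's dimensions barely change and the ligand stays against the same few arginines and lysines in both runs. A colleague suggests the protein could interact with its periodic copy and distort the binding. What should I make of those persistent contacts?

Let's start with what this box recipe assumes: a compact solute that keeps its shape, with enough solvent between copies. Interleukin-6 is a compact helical bundle, and ours stays the same size. With 1.5 nm on each side, we start with at least 3 nm between copies, and the dodecahedron accommodates tumbling. We would have to lose over 2 nm to reach the 0.9 nm cutoff, which is unlikely with the ligand staying put.

Our less typical ingredient is the highly charged ligand, since Ewald electrostatics reaches beyond the cutoff. But two unit charges 3 nm apart in water interact by only about a quarter of kT before ionic screening. Multiple charges raise that, yet the images sit farther away on average and their forces largely cancel. They are unlikely to rearrange several direct salt bridges. We can confirm the clearance by plotting the minimum image distance for the whole complex.

We should also remember that sulfate salt bridges can exchange slowly, especially with only neutralising ions, so 100 ns shows local stability without establishing the best site or its affinity.

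We can therefore read those arginines and lysines as stable electrostatic anchors for this pose and good candidates for mutagenesis. Periodic copies are an unlikely explanation, and we don't need a larger box.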